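Artificial saliva containing nothing but salts can make a layer of oral cells pour out the inflammatory messenger IL-8. Nobody knows why. A product delivered in that saliva may then have its own inflammatory effect buried. In any assay, a blank that drives the readout can make an active sample seem to add nothing.

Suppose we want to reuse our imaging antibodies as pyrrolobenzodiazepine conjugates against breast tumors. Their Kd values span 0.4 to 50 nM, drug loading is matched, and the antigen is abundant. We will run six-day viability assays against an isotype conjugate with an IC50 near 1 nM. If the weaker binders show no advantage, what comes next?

Here the isotype is the saliva, and cell death is the IL-8. Untargeted killing, probably from fluid uptake or loose payload, sets in when a 50 nM binder fills only about 2% of its sites. Its targeting goes unseen. Saliva can be diluted on its own, but diluting a conjugate reduces target engagement too.

Do not reject these candidates, because one that is indistinguishable from isotype in a dish can be the strongest in a solid tumor.

1. Titrate cell binding well above Kd. Advance every good-quality conjugate that binds specifically and internalizes.
2. Run xenografts at equimolar doses, including the isotype.
3. Lower doses about threefold at a time until candidates separate.
4. Measure circulating antibody for at least three weeks, since early exposure can look identical.
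5. Follow regrowth for six to seven weeks, and choose on sustained control and tolerability.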